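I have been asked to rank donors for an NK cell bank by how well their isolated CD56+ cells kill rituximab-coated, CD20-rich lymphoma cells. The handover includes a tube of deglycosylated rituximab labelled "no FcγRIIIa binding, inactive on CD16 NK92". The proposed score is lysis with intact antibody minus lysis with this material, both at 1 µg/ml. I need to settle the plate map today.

That label cannot tell me what much more sensitive primary cells will do. Removing trastuzumab's glycan can leave a curve about 200-fold to the right, with some 40% of parental lysis at this dose. If rituximab behaves similarly, the score would subtract part of each donor's real response. I cannot assume the numbers transfer, so I will titrate both forms from 0.0001 to 1,000 ng/ml per donor. I will score against effectors and targets without antibody, and regard the tube as inactive only at doses that match those wells.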